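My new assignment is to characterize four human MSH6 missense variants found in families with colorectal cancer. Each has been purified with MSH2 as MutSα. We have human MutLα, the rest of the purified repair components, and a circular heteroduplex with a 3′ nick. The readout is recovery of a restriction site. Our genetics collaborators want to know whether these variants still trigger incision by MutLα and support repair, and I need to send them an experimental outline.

Most people would take the buffer that suits wild type and compare all four variants in it. That could give false reassurance. With yeast proteins, 100 mM KCl can wholly conceal an activation defect that is evident at 140 mM, even while repair depends on the endonuclease. The evidence is sparse, and I cannot assume that the numbers transfer to human proteins, so I will calibrate against our wild type.

1. I will account for salt at each stage using Σ(cᵢ × vᵢ)/V, where cᵢ and vᵢ are each addition's salt concentration and volume, and V is the reaction volume. Protein storage buffers count, and compared tubes must match.

2. I will titrate EXO1 from around 0.2 nM on 5 nM DNA until omitting MutLα nearly abolishes repair. Otherwise, excision around the circle could bypass incision.

3. I will borrow the yeast preincubation and verify that it works here. DNA, MutSα, MutLα, PCNA and RFC get ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese, followed by the other proteins. Manganese may prove dispensable, but I must not leave out all divalent metal.

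4. Above all, I will pair every variant with wild type at two KCl totals, initially 100 and 140 mM. If wild type slips at 140 mM, the highest intermediate level that maintains it becomes my upper condition.

5. I will measure incision at the same pair of totals, without EXO1, RPA or polymerase, by probing the nicked strand after a denaturing gel. Thirty minutes of incision may reveal a weakness that two hours of repair blurs.

6. With at least three experiments per condition, I will report (variant − background)/(wild type − background) and the salt used. A ratio that falls with added salt flags a salt-sensitive defect.

The outline will also request cell-based testing. A variant can pass at both concentrations while lacking something that cells need, so these reactions alone cannot show that it is harmless.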